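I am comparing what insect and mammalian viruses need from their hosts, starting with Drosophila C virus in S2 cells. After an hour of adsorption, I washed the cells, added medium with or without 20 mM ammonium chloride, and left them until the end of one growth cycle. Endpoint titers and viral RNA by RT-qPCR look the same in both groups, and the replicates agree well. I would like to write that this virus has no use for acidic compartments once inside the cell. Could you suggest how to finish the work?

Before writing that sentence, vary when the drug goes in. A dose that leaves yield normal when present from the outset can sharply reduce it when first added during exponential growth. Your replicates and both assays share one schedule, so their agreement cannot reveal this. The evidence for such reversals is narrow and their cause is unsettled, so test your own system.

1. Run a synchronized, single-cycle growth curve and find where RNA and titer climb exponentially.
2. Start the drug in separate cultures just after adsorption, before the climb, halfway up, at its end and on the plateau. This step matters most. Keep additions close around the climb, because sensitivity can disappear within a sixth of a cycle. Give controls matching medium changes and harvest everything together.
3. Calculate log10(treated/control) for titer and RNA at each start time. A value of −1 means tenfold less. Also take a sample at each addition, to tell whether accumulation stopped or existing material was lost.
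4. Examine entry separately by binding virus in the cold, warming briefly with drug and washing it out. Slow entry can produce a lag that later recovers.
5. Measure vesicle pH during the climb under both continuous and freshly added drug. Acidity returning only under continuous exposure would suggest that the cells compensate. Repeat the additions with bafilomycin, which acts differently.
6. If a sensitive time emerges, examine empty and full capsids on gradients, maturation cleavage on gels, and replication sites by double-stranded RNA staining. Check viral protein synthesis and include a replication inhibitor before blaming assembly, since reduced translation also depletes new capsids and failed assembly may lower RNA.

Call acidification dispensable only if the timed additions also do nothing despite confirmed neutralization. For now, write that continuous treatment left final yield unchanged.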